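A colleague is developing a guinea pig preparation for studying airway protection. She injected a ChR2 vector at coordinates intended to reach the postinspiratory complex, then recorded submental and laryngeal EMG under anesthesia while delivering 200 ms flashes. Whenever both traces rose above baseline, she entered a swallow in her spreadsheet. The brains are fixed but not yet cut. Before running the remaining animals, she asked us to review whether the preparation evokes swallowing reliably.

A swallow is an all-or-none sequence in which the submental peak precedes the laryngeal peak, and it runs its course regardless of the trigger's length. Two active traces do not establish that sequence. When ChR2 expression in this region is scant and uneven, both muscle groups can fire with the larynx peaking first, and only while the light is on. Her spreadsheet would credit such an animal with reliable swallowing.

She can check peak order today by taking laryngeal peak time minus submental peak time. Negative lags are suspect. A single long flash cannot reveal duration scaling, however, so the remaining sessions need changes.

Each should begin with water swallows as a timing reference. Their absence may signal excessive anesthesia. She should then use five flash lengths from 40 to 200 ms, about 25 times each, at all respiratory phases. Misses late in expiration are weak evidence, since inspiration and early postinspiration favor swallowing. For every animal and pattern, she should check for activity beyond the short flashes and regress burst length on flash length.

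The spreadsheet then needs four outcomes:

- Swallows show positive lag, persistence beyond short flashes and an essentially flat slope.
- Atypical mixed responses show two clear bursts confined to the flash, negative lag and a rising slope.
- Laryngeal activation follows the flash but mainly involves the larynx. Some submental signal can accompany it, so uncertain calls need a flag.
- Silent trials count as no response.

Water swallows must pass her rules, but should set no size threshold. Light can evoke real swallows with roughly half the submental amplitude and two-thirds the duration.

Finally, a blinded counter should tally labeled neurons per side, so she can relate outcomes to number and imbalance and list atypical animals apart. Support for the reversed pattern is slim and comes from anesthetized mice. Her own histology must show whether it carries over, without borrowed count thresholds.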